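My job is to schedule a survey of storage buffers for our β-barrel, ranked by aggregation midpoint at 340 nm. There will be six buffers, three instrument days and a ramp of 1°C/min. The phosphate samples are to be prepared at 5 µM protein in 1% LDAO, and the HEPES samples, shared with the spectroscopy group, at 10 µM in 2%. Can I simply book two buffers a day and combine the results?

Combining them assumes that buffer is the only thing changing. Yet the HEPES samples have twice the protein and twice the detergent of the phosphate ones. I can ignore that only if the readout depends purely on their proportion, and when one thing drives a process and another holds it back, I have no reason to expect equal returns from doubling each.

The little that is known, from one barrel in LDAO, says that doubling both raises the midpoint. Perhaps further micelles still help to keep unfolding proteins apart, however many there are already. HEPES could then top my table on the strength of its detergent, and we would move all our stocks into it for nothing. Shuffling the running order wouldn't help.

So I can't pool scans merely because their ratios agree. Day one goes to choosing conditions in a single buffer, with a fivefold protein series at 1% LDAO and an eightfold series at the fixed ratio. I want both because I expect the midpoint to drop along the former and climb along the latter. If 5 µM in 1% is well folded and gives a full transition, I'll dilute the HEPES samples twofold with their own detergent-free buffers. Days two and three then take three buffers each, all at that composition and 1°C/min.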